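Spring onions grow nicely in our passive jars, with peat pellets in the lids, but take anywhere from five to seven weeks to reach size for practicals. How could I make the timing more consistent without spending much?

My best bet is to give the jars a fixed amount of light, since seasonal changes in daylight and temperature can easily shift spring onions by two weeks. A cheap LED shop light on a plug timer, about 15 to 25 cm above the leaves for 14 hours a day, should remove much of that. Use a true bunching variety (Allium fistulosum), because bulbing types may start to swell under long days. Keep the jars at around 18 to 22 °C, away from cold windows and radiators.

That is the main fix if whole batches run early or late. If jars sown together finish at different times, look first at the seedlings and how wet the pellets are:

- Even out germination. Onion seed ages quickly, so buy it yearly and store it sealed in the fridge. Sprout about twice what you need on damp paper, and plant only those that emerge within a day or two of each other, with the same number and depth in each pellet.
- Mark a fill line. Start with the solution just touching the pellet, then let it fall to leave a 2 to 3 cm air gap once the roots are down. Pellets that stay soaked or dry out early both slow growth. Top up only to that lower level, so the upper roots can breathe. If a pellet stays soaked, roots clinging together may be wicking solution up, so gently part them and see whether it dries.
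- Make the jars alike. Use one size, wrap them in foil against algae, and fill them from one measured batch of nutrient solution. Swap their positions weekly.

For the next batch, note the sowing date and measure the height each week. That gives you a reference for spotting a slow batch by week three, while there is still time to lower the lamp or move it somewhere slightly warmer.

For a fixed practical date, the cheapest insurance is to sow two lots, seven and six weeks ahead, with a few spare jars. Early plants will hold for a week or two somewhere cool and bright.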